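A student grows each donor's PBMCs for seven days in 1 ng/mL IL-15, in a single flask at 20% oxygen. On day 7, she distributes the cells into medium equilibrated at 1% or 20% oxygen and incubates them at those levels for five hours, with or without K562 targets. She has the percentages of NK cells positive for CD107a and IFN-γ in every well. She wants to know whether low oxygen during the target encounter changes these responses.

Let f(k) be the fraction of NK cells that have divided k times, and r(k) their background-subtracted response. The measured response is then:

R = Σ f(k) × r(k).

A difference between arms can arise through either term. When PBMCs spend a week at different oxygen levels, f diverges, because normoxic cells divide while hypoxic cells barely do. Since cytokine output falls with division, the control weakens, which plausibly explains why early IFN-γ suppression reverses by day 7. Such experiments call for a day 3 flow harvest.

Here, however, both arms came from one flask on the day of the assay. They share the same f, and five hours is too short for it to diverge appreciably. Any systematic difference therefore comes from r, the response under the assay's oxygen level.

She can keep day 7 and use the ordinary calculation:

Ratio = (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%).

She should report both arms and compare them within donors. A ratio below 1 indicates acute suppression of that marker, with no division matching needed.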